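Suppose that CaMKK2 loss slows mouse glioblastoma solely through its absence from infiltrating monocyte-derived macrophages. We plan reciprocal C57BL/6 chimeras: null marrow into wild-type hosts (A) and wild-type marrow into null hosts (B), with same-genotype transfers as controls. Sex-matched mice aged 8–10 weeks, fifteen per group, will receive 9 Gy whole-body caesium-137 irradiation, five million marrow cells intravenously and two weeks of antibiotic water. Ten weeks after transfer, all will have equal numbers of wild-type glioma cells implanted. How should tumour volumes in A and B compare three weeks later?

Under the stated supposition, tumour growth follows the genotype of the monocytes entering the tumour. These come from marrow, whereas microglia and neurons remain largely or wholly host-derived.

Surviving host stem cells could blur the comparison, and the error would not cancel: wild-type survivors would enlarge tumours in A, while null survivors would shrink them in B. Erasing the difference, however, would require something approaching an even mixture, unless a small minority of macrophages had a disproportionate effect. After 9 Gy, five million marrow cells and ten weeks, monocytes should be roughly 90% donor-derived or more. Host T cells persist more readily, but their genotype is irrelevant under this hypothesis. Genotyping sorted blood monocytes would confirm replacement.

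A and B also differ in host genotype, and irradiation of the head alters the brain environment and permits some marrow-derived cells to settle there. This could shift absolute growth relative to unirradiated mice. All groups receive the same irradiation and antibiotics, however, and the same-genotype transfers provide a matched reference for each host. Any additional immigrant macrophages carry the donor genotype, so they would not reverse the contrast.

Tumours should therefore be smaller in A than in B at three weeks. A should resemble the null-into-null controls, with slowed growth, and B should resemble the wild-type-into-wild-type controls. Residual host cells should narrow the gap only slightly. That result would fit the macrophage hypothesis, although chimeras alone would locate the effect only to marrow-derived cells in general.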